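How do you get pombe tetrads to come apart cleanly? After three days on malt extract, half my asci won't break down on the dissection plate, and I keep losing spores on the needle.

Your asci most likely need more time on the dissection plate. Pombe ascus walls dissolve on their own on rich medium, so let that happen before pulling at them.

1. Try a two-day cross at 25°C, choosing intact asci with four distinct, refractile spores. By day three, many of the ripest have already fallen apart.
2. Streak thinly on YES and move individual asci to their grid positions while still intact. Pick a third more than you need.
3. Incubate for three to five hours at 36°C, or overnight at 18 to 20°C for temperature-sensitive strains.
4. Separate the spores by resting the needle beside them and tapping the stage gently. Give closed asci another hour or two, then skip them.

For the lost spores, check plate moisture first, since transfer depends on a small meniscus between needle and agar. Use level plates with no surface liquid, but avoid old, dried ones. To release a stuck spore, touch down at its intended position and tap. If spores still cling, clean the needle with water and ethanol, and replace it if the tip is chipped or doesn't sit flat.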